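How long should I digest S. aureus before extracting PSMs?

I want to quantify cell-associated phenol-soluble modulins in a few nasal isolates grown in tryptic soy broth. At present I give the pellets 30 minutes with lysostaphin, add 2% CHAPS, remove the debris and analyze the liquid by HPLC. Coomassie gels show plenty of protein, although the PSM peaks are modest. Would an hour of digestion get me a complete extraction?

Best answer: Skip the digestion. CHAPS recovers more PSM from intact cells than from digested ones. Resuspend the pellet from 5 ml of culture in 300 µl of 2% CHAPS or, to spare your column, 6 M guanidine hydrochloride. Vortex for 10 minutes, centrifuge for 5 minutes at about 20,000g, and work up the supernatant. Report this as extractable surface PSM, since neither preparation gives a cellular total. The peptides may stick to proteins or lipids freed by lysis, but that is untested. Strains may also differ, so compare digested and undigested halves of one pellet.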